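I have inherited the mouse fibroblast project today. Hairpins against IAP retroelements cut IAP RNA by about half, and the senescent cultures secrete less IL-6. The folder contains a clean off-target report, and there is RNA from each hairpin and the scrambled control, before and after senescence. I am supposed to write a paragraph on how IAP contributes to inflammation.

Before crediting IAP, I need to know what else fell. Weaker interferon or NF-κB signaling might quiet unrelated retroviral promoters, which no sequence report would flag. That mechanism is unproven, but the breadth is measurable. I'll assay about five other expressed families, however distant, in every sample, using primers that cannot amplify IAP and no-reverse-transcriptase controls. I'll calculate 2^(−ΔΔCt) against reference genes and scrambled cells. If others decrease, my paragraph will credit the reduction of several families. Only those whose confidence intervals exclude a meaningful loss count as spared.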